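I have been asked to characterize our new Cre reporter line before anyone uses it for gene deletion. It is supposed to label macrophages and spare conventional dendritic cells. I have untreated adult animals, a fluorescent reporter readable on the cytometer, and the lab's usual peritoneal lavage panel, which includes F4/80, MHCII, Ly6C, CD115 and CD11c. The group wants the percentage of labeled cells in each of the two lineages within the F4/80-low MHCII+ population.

Ordinarily I would define macrophages by CD115 and read off their labeling, but that gate also takes in apparent dendritic cells that coexpress CD115 and CD11c. If they are unlabeled, I will underestimate macrophage targeting. If they are labeled, I will miss the very off-target activity I am looking for.

I therefore need RELMα to divide the double positives. CD64 would not do it, and CD206 would leave it unfinished. I will stain surfaces on ice, fix, permeabilize and add anti-RELMα, with a fluorescence-minus-one control taken through every step. I must first confirm that the reporter signal survives this.

Mouse by mouse, my macrophage denominator will be CD115+ CD11c− cells plus RELMα+ double positives. My dendritic cell denominator will be CD115− CD11c+ cells plus RELMα− double positives, with Ly6C+ events flagged as probable monocyte progeny. I will also show labeling in each fraction separately.

Only small steady-state chimera experiments underpin this division. If the RELMα− fraction is labeled, I should test its Flt3L dependence before condemning the line.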